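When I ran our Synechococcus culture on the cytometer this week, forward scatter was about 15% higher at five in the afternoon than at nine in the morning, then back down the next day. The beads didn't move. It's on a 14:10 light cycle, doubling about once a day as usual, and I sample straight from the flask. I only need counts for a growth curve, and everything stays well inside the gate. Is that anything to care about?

No, that's the normal daily cycle. Synechococcus cells grow and accumulate carbon in the light, then get smaller as they divide, so forward scatter rises through the day and drops by morning. Steady beads and an unchanged doubling time fit that, and your counts are unaffected while the cells stay inside the gate.

For the growth curve, sample at the same time each day, since division is partly synchronised to the light cycle and mixed sampling times can put steps in the line. Swirl the flask first and carry on as you are.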